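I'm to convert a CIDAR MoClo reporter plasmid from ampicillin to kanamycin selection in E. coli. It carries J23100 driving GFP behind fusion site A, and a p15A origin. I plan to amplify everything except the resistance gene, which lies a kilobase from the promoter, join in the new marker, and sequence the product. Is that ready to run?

Copy number is the obvious worry, but the origin stays the same.

What makes me pause is that a short control element is going into a rebuilt construct. Such elements can change strength when their immediate neighbours change, probably because the enzyme reading them also touches DNA beyond their annotated edge. For J23100, merely exchanging the four-base scar A for E cuts expression about 12.5-fold.

That requires different DNA just upstream of the promoter, though. My amplicon carries the promoter, scar A and the surrounding sequence over in one piece, and the new joins are about a kilobase away. Polymerase sitting on this promoter will meet exactly the bases it met before.

So the junction is already preserved, and there is no reason to add or screen spacers. I'll amplify, assemble, select on kanamycin and sequence as planned.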